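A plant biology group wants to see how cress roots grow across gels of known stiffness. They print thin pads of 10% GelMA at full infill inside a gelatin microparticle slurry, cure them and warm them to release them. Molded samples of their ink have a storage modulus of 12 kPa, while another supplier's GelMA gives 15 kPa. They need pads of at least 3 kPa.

**What modulus should they plan on?**
Dividing the molded value by 15–20 gives roughly 0.7 kPa, well below target. This factor is thinly supported, so they should measure released pads alongside molded ones.

**Why is a small porosity correction inadequate at full infill?**
Infill specifies the toolpath. Slurry particles probably lodge within the deposited gel and melt away, so even a fully filled pad can be over ten times softer.

**Would changing supplier solve this?**
It is unlikely to. The alternative predicts only about 0.9 kPa, because fabrication route dominates.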